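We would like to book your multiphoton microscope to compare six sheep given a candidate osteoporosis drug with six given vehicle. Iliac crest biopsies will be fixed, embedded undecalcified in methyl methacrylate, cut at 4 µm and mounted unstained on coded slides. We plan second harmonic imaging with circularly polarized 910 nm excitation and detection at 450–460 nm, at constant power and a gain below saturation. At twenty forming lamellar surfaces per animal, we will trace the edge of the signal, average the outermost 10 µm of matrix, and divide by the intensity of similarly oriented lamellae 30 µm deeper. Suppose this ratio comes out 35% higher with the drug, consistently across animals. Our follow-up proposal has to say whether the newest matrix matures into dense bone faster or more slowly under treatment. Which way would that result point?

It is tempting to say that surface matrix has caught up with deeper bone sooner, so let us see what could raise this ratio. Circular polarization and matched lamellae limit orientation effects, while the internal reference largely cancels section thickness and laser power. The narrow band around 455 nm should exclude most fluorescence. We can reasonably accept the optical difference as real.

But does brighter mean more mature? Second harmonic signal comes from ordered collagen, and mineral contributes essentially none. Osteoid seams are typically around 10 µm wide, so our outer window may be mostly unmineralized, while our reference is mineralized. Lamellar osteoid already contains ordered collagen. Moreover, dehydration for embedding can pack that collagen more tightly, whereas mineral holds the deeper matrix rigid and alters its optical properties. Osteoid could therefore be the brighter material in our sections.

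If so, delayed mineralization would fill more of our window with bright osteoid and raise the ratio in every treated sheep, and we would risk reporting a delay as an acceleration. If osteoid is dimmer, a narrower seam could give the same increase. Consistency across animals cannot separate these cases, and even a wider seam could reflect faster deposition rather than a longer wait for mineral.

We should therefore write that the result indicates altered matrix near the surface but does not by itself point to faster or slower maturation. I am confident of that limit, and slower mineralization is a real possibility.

How precisely must we locate the mineral front to go further? Our whole window is only 10 µm wide, and a curved surface can shift by a few micrometers between consecutive cuts. A neighboring section could therefore put much of a bright band on the wrong side of the front. We need a mineral map of the very section we imaged, which backscattered electrons can provide. We should align it on osteocyte lacunae, because the outer edges will differ wherever there is osteoid.

Argument alone cannot tell us what that overlay will show. Experimental evidence from thin undecalcified lamellar bone, though limited, supplies the expectation that deep osteoid is brighter than the mineralized matrix next to it, for reasons still unsettled. If our sections agree, the higher ratio would suggest more osteoid at treated surfaces.

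The proposal should thus make no claim of faster maturation. It should present osteoid accumulation as the working interpretation, to be confirmed by the overlay. To learn whether that reflects a longer wait for mineral or quicker deposition, we should give two timed fluorochrome labels before biopsy and divide seam width by the apposition rate.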